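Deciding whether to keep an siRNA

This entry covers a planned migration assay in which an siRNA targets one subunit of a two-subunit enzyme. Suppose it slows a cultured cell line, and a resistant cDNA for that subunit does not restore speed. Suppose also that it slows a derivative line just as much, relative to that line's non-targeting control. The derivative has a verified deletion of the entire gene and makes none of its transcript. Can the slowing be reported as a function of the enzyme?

Treat this slowing as off-target, for the following reasons.

1. Set aside the failed rescue, which would be weak evidence by itself. One subunit can fail to repair a real loss of a complex, as ADAT3 does in embryonic mouse cortical neurons unless ADAT2 is supplied too. That is normally the reason to co-express the partner before rejecting a reagent.
2. Base the verdict on the deletion line. Those cells have no target transcript for the siRNA to remove, yet they slow by the same amount. The reagent must be acting through something else.
3. Skip partner co-expression for this siRNA. Rebuilding the enzyme would not change what the deletion line shows.
4. Keep the question about the gene separate. A faulty reagent does not tell you whether the enzyme contributes to migration, so choose independent sequences and check that they leave the deletion line's speed unchanged.
5. Mark the original siRNA as unsuitable in the reagent records so that nobody reuses it, and exclude its phenotype from claims about the enzyme.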